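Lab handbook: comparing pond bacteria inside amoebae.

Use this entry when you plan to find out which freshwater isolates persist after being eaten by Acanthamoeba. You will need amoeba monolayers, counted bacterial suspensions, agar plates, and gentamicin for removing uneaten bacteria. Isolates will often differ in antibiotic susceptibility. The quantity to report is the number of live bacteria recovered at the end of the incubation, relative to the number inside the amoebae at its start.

1. Choose a dose that eliminates every isolate in the assay medium within one to two hours, so that uneaten survivors do not inflate counts.
2. After feeding, apply that dose, wash thoroughly, and lyse baseline wells to give each isolate its own reference.
3. **Continue without antibiotic.** In mouse bone marrow-derived macrophages, lingering kanamycin too weak to kill much in medium reduces counts of two Burkholderia species. The more sensitive one appears to persist worse, though both grow similarly without it. This effect is not established for amoebae or gentamicin, but it shows that uniform dosing can be unfair.
4. Plate supernatants with every lysate, because the medium no longer restrains bacteria outside the amoebae.
5. If regrowth makes continued gentamicin necessary, divide each isolate's wells after the kill between your usual low dose and drug-free medium. Comparing final-to-baseline ratios shows whether the drug shapes the answer.
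6. Adopt the low dose only when both survival and the differences between isolates are unchanged. In every other case, leave it out.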